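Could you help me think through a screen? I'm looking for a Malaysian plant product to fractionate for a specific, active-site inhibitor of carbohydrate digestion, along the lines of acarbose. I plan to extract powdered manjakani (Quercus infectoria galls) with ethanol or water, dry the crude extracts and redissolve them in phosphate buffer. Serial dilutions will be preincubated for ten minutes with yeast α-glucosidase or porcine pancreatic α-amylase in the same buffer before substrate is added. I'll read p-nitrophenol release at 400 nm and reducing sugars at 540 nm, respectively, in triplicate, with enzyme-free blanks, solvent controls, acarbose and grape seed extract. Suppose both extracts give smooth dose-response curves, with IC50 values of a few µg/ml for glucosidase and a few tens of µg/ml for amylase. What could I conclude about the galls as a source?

At face value, smooth curves and IC50 values that low would make the galls look like an excellent source of an acarbose-like inhibitor.

The difficulty is that these galls are roughly 50–70% tannin by dry weight, mostly gallotannins, and both water and ethanol extract them well. Tannins bind and aggregate many proteins. A few µg/ml of extract supplies roughly micromolar tannin, ample to disable a dilute enzyme during ten minutes in buffer with no competing protein. That alone could give your curves and potencies.

Your controls cannot tell the two mechanisms apart. Blanks correct for colour and reducing activity, acarbose shows that the assay works, and grape seed extract is itself rich in tannins. Beating acarbose on yeast glucosidase would also mean little, since acarbose inhibits that enzyme weakly.

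Before fractionating, repeat the curves with about 1 mg/ml BSA, and again after removing tannins with PVPP or polyamide, carrying acarbose through both treatments. Include tannic acid and an unrelated enzyme such as trypsin. I would expect most of the potency to disappear with BSA or tannin removal. Anything that survives deserves substrate-competition kinetics and testing on mammalian intestinal glucosidase.

As planned, you could conclude only that the extracts inhibit both enzymes in vitro, most probably through tannin binding. The result would not establish the galls as a source of a specific active-site inhibitor.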